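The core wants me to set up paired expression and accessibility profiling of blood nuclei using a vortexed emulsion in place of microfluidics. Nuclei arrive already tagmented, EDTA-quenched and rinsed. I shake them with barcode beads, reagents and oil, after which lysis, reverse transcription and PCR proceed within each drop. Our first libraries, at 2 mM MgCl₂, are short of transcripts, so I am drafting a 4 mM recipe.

Each library arises from everything trapped in a drop, probably including Tn5 and adapters that escaped rinsing. Richer magnesium would therefore boost cDNA but also encourage fresh cutting and stray priming, diluting my ATAC peaks. Before vortexing, my 4 mM mix gets a nonamplifiable duplex as Tn5 bait and a 3′-blocked oligo complementary to the adapter, at final concentrations of 1 µM and 0.5 µM respectively. This format needs checking: depth-matched controls should show an in-peak read fraction near that at 2 mM, with the RNA yield of unsupplemented 4 mM.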